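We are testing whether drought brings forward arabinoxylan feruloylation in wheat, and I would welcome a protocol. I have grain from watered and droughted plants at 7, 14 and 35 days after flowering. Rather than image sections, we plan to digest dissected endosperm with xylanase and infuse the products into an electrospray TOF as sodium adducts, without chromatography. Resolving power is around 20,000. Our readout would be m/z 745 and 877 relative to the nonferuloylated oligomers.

The essential change is to include acetylxylan esterase with the xylanase. Your youngest endosperm will release abundant acetylated oligomers at 743 and 875, whose M+2 isotopes fall about 0.01 Da from your targets. Your TOF cannot separate them, whichever ion source it uses. Because true feruloylated signal is so weak early on, a drought effect on acetylation could pass for earlier feruloylation.

1. Choose an esterase, for example from family CE6, and verify on a feruloylated standard that it releases no ferulate. Avoid alkali, which cleaves both esters.
2. Desalt both enzymes into water. Using day 7 material, increase the esterase until no peak series spaced by 42 Da remains. You will need to establish this dose for your tube format.
3. Apply the same mixture to all dates and both watering regimes, since deacetylation also enlarges the unmodified pool in your denominator.
4. Require loss of 743 and 875 with retention of 745 and 877. Subtract the predicted M+2 contribution of any leftover parent, and regard small remainders as uncertain.
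5. Report your ratios as relative indices, because the two classes ionize differently.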